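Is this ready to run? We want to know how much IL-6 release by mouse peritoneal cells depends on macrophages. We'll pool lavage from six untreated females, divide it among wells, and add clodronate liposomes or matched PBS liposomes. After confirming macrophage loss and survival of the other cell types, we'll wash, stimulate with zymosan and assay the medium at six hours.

Most people would ask whether the lipid itself alters cytokine release, but your PBS liposomes cover that.

I paused instead over the subtraction. When an agent disturbs a second contributor to the readout, that contribution is booked to the named target. A kinase inhibitor given to mice, for example, can also raise parathyroid hormone, which probably inflates its apparent direct effect on kidney genes.

With clodronate injected into the peritoneum, the second contributor can be another organ. Even 0.0625 mg, which removes cavity macrophages without overt neutrophilia, kills most liver Kupffer cells within a day and apparently some omental macrophages. TIM4-negative replacements then disguise the liver's loss.

That requires a route to those tissues, and your liposomes first meet the cells in a well. There is no liver or omentum to reach, and you're already checking the other cells present. Run it as written, and read the difference as the macrophage-dependent IL-6 release of these cultures.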